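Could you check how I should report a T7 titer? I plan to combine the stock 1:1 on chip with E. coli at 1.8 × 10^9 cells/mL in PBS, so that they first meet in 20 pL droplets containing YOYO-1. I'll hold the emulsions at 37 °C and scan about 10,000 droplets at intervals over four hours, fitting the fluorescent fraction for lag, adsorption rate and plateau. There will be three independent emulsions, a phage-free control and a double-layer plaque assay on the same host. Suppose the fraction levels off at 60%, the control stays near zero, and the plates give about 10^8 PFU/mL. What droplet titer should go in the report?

The first thing I notice is that at 60% positive, many droplets hold more than one phage, so we need the Poisson correction. The mean occupancy is −ln(0.40), or 0.92 per droplet. Only 10 pL of each droplet comes from the stock, so dividing by 10^-8 mL gives 9.2 × 10^7 per mL.

Could the droplet size itself bias that? It would if phages in this volume failed to find a host before the run ended. But each droplet holds about 18 cells, so virtually none lacks one. At 9 × 10^8 cells/mL and a rough adsorption constant of 10^-9 mL/min, encounters take on the order of a minute, against four hours of observation. Compartment size might shift the early curve, but the titer comes from the plateau, which counts occupied droplets however quickly they lit up. The clean control and matching plates support that reading.

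I would report about 9.2 × 10^7 infectious phages per mL of stock, with the standard deviation across your three emulsions, in good agreement with the plaque titer.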